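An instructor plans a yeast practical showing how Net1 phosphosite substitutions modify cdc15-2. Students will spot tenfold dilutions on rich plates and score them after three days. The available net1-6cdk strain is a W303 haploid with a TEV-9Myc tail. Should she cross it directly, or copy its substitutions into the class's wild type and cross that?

The direct cross brings along an addition that the exercise isn't about. Extra material on a protein can change what it touches, and hence an assay's verdict. Some bacterial proteins, for instance, enter host cells efficiently with a reporter on one end but poorly with it on the other, possibly because it hides a signal.

With the Myc tail, students could reach the opposite of the right answer. Tagged net1-6cdk reportedly aggravates cdc15-2, while untagged net1-6cdk relieves it. The mechanism is unknown.

She should take the second route, since tagging a wild-type control would miss anything requiring tail and mutations together. She should transfer only the substitutions, scarlessly, to the native locus, verify the entire gene and its stop codon, and then cross, germinating spores at 23°C.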